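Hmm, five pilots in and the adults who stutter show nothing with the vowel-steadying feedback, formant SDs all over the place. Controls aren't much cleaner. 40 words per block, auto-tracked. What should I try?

I'd check the formant tracking first. With controls noisy too, measurement error is the best bet, and a few mistracked tokens can dominate an SD from 40 words.

Plot F1 against F2 for each speaker and vowel, then inspect the ten most extreme tokens on spectrograms. If hand correction shrinks the scatter, you've found the problem. I'd work in this order:

- Tune the tracker per speaker. In Praat, start with five formants and a ceiling of 5000 Hz for men or 5500 Hz for women. Use a fixed window, such as the middle 20% of the vowel, and analyze disfluent tokens separately.
- Verify the feedback. Track microphone and headphone recordings offline, and divide mean heard distance from the vowel's median by mean produced distance. Natural deviations are small, so online tracking and filtering errors can leave much of the scatter even at a full clamp. If the ratio is near 1, retune the online tracker and try the strongest steadying setting. Use insert earphones and low masking noise to cover the unaltered voice.
- Collect more tokens per vowel. Even with 40 of one vowel, an SD is uncertain by about 11%, and mixing words makes that worse. Use two or three words, with 60 to 100 repetitions each per condition, and calculate median distance from each word's center.

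Try this on two or three controls before using more participants who stutter. If tracking stays poor, use a fixed F1 shift to confirm that you can detect compensation. Five pilots can't rule out an effect, and steadier feedback may actually increase produced variability, so look in both directions.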